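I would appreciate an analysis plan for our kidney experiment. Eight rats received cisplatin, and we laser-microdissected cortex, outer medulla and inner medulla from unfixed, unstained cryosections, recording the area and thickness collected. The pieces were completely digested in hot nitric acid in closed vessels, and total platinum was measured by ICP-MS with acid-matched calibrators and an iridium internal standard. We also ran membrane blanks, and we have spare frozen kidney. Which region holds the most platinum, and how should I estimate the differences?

You can compare the regions directly. Microdissection data need anchoring to homogenates when the analyte might break down during handling or stay bound during extraction, since those losses can differ between tissues and escape spiked standards. That is chiefly a concern for intact lipophilic or unstable drugs extracted into solvent. You measured an element after complete digestion. Platinum remains platinum however long the section sits on the stage, and the digest releases it whether or not it was bound. Your spare kidney can stay in the freezer.

1. Confirm that the calibration, quality controls and iridium signal meet your usual acceptance criteria. Flag any samples below the quantification limit.
2. Subtract the membrane blank, then multiply each digest concentration by its volume and any dilution factor to obtain the mass of platinum.
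3. Divide that mass by the tissue volume, which is the collected area × section thickness.
4. Average any technical replicates, so that each rat contributes one value per region.
5. Plot the three regions with a line joining each rat's values. Check any odd point against the dissection images for a misplaced boundary or a piece that missed the cap.
6. For each pair of regions, calculate the difference in log concentration within each rat, d. The geometric mean ratio is exp(mean d). With eight rats, its 95% interval is exp(mean d ± 2.365 × SD / √8), where SD is the standard deviation of those differences.
7. If you want significance tests, use paired t-tests on the logs with a Holm adjustment for the three comparisons.

Report the measured concentrations and ratios, and rank the regions wherever the intervals support it. Describe the quantity as total platinum per tissue volume, since it includes bound and transformed drug as well as any intact cisplatin.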